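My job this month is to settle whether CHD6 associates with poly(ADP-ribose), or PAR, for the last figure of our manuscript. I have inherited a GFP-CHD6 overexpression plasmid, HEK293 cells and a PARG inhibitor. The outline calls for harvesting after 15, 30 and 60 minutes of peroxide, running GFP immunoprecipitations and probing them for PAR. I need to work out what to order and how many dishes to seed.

The outline assumes that these cells will be full of PAR. However, overexpressed GFP-CHD6 strongly lowers peroxide-induced PAR in HEK293 cells, and inhibiting its breakdown by PARG does not overcome that. I could get three empty lanes from a protein that associates perfectly well. I need to provide the polymer myself.

I will lyse in NETN with protease inhibitors and 5 µM PARG inhibitor, which will protect the added PAR. At 4 °C, streptavidin-agarose gets 50 µL of 10 µM biotin-PAR in PBS for 30 minutes. Next come a 15-minute quench in 500 µL of 80 µM biotin in 1 mM Tris, pH 8.8, and two NETN washes. I will rotate 5 µL of packed beads with 2 mg of extract for 2 hours, wash up to five times and blot for GFP.

My controls will be biotin-only beads, GFP alone and CHD4 as a known binder. The legend can claim association with supplied PAR, without claiming direct contact. I am ordering biotin-PAR and seeding enough dishes for 2 mg per capture.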